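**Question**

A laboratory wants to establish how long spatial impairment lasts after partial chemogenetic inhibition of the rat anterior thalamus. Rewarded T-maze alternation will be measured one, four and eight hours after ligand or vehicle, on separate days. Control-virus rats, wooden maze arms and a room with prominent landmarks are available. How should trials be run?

**Model answer**

Success at this task has several possible sources, and only one is being weakened. Others may cover the shortfall. Similarly, cells with a weakened kinase can grow normally, probably because a backup enzyme compensates.

Here, rats can probably fall back on the sight and feel of individual arms, even after wiping. A stationary maze could therefore suggest recovery too early.

Alongside standard trials, make those cues unreliable by rotation. Use a symmetrical cross with north blocked, and pretrain with at least four drug-free rotation sessions. After each sample, turn it unpredictably by 90° or 180°, either way. Constant 180° turns would teach rats to re-enter the same physical arm. Reset the block, always release from south, and reward the opposite room location. Compare both versions at every interval, matching delay and handling.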